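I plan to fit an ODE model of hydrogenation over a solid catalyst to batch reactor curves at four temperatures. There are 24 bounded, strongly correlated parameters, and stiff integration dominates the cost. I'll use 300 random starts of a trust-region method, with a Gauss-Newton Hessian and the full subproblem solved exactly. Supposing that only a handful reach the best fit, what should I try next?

Look at where a precise calculation rests on an imprecise input. Each step is the best possible move on a surrogate surface, and the more freedom an optimizer has on a surrogate, the more of its defects it can exploit.

Your surrogate comes from Gauss-Newton, which omits the residuals' second derivatives. In poorly identifiable biochemical ODE models, exact steps often deliver fewer successful starts per gradient evaluation than restricted ones, probably through greater exposure to Hessian error. You might therefore blame the reactor data for a difficulty that the solver adds. For catalysis this is only a suspicion, and even in biochemistry labs disagree.

To settle it, rerun the same starts with each step minimized over just the plane spanned by the gradient and the Newton direction. Get that direction by SVD-based least squares, which tolerates a singular matrix, and keep your bounds and tolerances unchanged.

Pool the results, and count each solver's runs within two negative log-likelihood units of the best. Compare those counts both raw and divided by total gradient evaluations. Also log how often the actual-to-predicted decrease lies between 0.25 and 0.75, leaving the radius unchanged. If the suspicion is right, the exact solver should linger there more. Without a clear win for it, continue in two dimensions.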